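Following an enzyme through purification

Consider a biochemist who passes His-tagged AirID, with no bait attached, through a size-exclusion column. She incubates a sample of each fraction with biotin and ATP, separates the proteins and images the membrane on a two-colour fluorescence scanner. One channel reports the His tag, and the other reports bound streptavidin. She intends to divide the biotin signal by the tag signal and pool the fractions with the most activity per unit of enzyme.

A biotin signal requires both a working catalyst and an accessible lysine to receive the label. BioID and TurboID provide both in one molecule. Unfused AirID catalyses the reaction without detectably labelling itself, possibly because suitable lysines are lacking. A ratio taken at its own band therefore makes good fractions look inactive.

The numerator must come from a second protein. Each fraction receives biotin, ATP and the same amount of an AviTag substrate that migrates apart from AirID. Reactions are stopped before substrate labelling plateaus, and one is run without enzyme. The comparison then becomes:

Relative activity = (substrate biotin signal − no-enzyme substrate signal) / AirID tag signal.

This measures ligase activity, which wild-type BirA also possesses. Demonstrating proximity labelling takes an AirID–bait fusion that marks a known partner above free-enzyme and non-binder controls. Such fusions can themselves carry biotin, plausibly on the bait.

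Support for the absence of self-labelling is limited to a small body of immunoblot evidence. A substrate-free lane will show whether a sensitive scanner detects traces, but pooling should follow the substrate signal.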